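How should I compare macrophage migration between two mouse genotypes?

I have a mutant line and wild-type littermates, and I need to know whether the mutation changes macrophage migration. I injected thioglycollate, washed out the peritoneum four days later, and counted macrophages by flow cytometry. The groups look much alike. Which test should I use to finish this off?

**Best answer:** Most people would run a t-test on those counts, but even perfectly matched counts can hide a migration defect. At steady state, cell number equals influx divided by the per-cell loss rate, so cells that enter and leave at half speed accumulate normally. This explanation is plausible but unproven, and nobody knows how often it applies. Check your line by provoking exit and measuring movement directly.

1. Pilot your lipopolysaccharide (LPS) batch. Wild-type counts must clearly fall, or the experiment is uninterpretable.
2. Give new mice 1 mL of 4% thioglycollate intraperitoneally. On day 4, randomize each genotype to intraperitoneal LPS (1.25 µg in 250 µL) or PBS.
3. Lavage four hours later. Obtain absolute counts of live F4/80-positive macrophages, excluding eosinophils.
4. Calculate each genotype's retention, R = LPS count / PBS count, from geometric means.
5. Regress log counts on genotype, treatment, and their interaction. Exponentiating the interaction gives Q = mutant R / wild-type R, and values above 1 suggest impaired exit. For 80% power, plan roughly 32s²/(ln Q)² mice per arm, where s is the pilot standard deviation of natural-log counts.
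6. Run a transwell assay whatever the counts show, with about six mice per genotype. Put 100,000 macrophages unexposed to LPS in serum-free medium with 0.5% BSA above 5 µm pores, with or without 10 ng/mL MCP-1 below. Count the underside after 18 hours. Compare basal and stimulated migration separately, since normalizing to baseline can erase a general motility defect.

Migration is altered if Q's confidence interval excludes 1 and the transwell agrees. It is normal under these conditions only if both assays' intervals lie within equivalence margins chosen beforehand. Anything else is inconclusive or assay-specific. If the assays disagree, check viability and LPS-induced cytokines, because death, adhesion, clotting, and LPS sensing also affect recovery.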